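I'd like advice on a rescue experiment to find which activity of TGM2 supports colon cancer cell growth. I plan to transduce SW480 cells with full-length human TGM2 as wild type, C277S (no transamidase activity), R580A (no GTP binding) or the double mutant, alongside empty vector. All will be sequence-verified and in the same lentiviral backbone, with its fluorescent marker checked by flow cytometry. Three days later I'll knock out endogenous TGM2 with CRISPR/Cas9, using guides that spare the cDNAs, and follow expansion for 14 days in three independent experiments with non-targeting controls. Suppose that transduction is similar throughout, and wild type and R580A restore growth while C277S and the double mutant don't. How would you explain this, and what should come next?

Rescue here tracks the catalytic cysteine. Both constructs that retain Cys277 restore growth, and both that lack it fail, regardless of GTP binding. Rescue by wild type also shows that the growth defect comes from loss of TGM2 rather than off-target cutting.

One alternative is that the failing mutants simply accumulate poorly, since a fluorescent marker reports transduction rather than TGM2 abundance. To explain the pattern, C277S would have to push the protein below the level needed for growth in both backgrounds. That is possible, but replacing an active-site cysteine with serine is a conservative change that generally leaves TGM2 well expressed, and lentiviral expression usually provides some margin. R580A, which loses the stabilising effect of bound nucleotide, still rescues. Modest differences in abundance are therefore plausible, while a loss large enough to abolish rescue is unlikely.

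A second concern is that C277S is not perfectly selective, because it can also weaken GTP binding and alter conformation. The design largely answers this. If lost GTP binding caused the failure, R580A should fail too. A structural role peculiar to Cys277 remains conceivable, but is less economical than a requirement for catalysis.

The best explanation is that TGM2 supports SW480 expansion through its transamidase activity, with GTP binding dispensable under these conditions. The next step is to confirm knockout and construct levels by immunoblot, and to measure cellular transamidation by biotin-pentylamine incorporation, which should track rescue. An active-site inhibitor, or another inactive mutant such as W241A, would provide an independent test. Apoptosis and cell-cycle measurements can then show why expansion fails, while comparing amine-labelled proteins in wild-type and C277S cells can identify candidate substrates. Repeating the key comparison in another colon cancer line would establish how general the requirement is.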